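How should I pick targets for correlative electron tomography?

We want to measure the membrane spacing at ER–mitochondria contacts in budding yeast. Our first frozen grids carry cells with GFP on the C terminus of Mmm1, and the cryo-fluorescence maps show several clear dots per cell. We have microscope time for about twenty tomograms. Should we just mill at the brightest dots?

Prepare grids with endogenous, C-terminally tagged Mdm12 or Mdm34 plus a mitochondrial matrix marker, and target dots touching mitochondria in individual optical slices. Roughly a quarter of cells with your type of Mmm1 fusion contain foci lacking both a neighbouring mitochondrion and detectable ERMES partners, despite normal growth and plausible counts. Brightness is no proven guide, so you could waste tomograms on them. That frequency is uncertain across strains, so check yours with the matrix marker. On existing grids, call a target a contact only after seeing ER beside a mitochondrion.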